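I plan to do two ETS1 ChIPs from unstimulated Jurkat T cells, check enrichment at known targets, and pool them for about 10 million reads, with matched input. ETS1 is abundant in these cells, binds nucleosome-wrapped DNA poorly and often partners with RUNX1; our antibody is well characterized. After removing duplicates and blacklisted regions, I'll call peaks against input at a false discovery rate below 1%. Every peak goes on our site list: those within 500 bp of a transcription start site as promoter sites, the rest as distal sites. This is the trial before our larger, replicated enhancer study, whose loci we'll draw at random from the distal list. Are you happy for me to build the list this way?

Let's start with whether you'll get signal. ETS1 is abundant, the antibody is characterized and you're checking known targets, so strong sites should show up. Input, duplicate removal and the blacklist cover much of the trouble from copy number, amplification and repeats. Pooling loses the comparison between your two ChIPs, which would be fine for a trial, except that this list chooses the loci for the big study.

So how solid are the weak peaks? Ten million reads over three billion bases gives about one background read per 300 bp window, across ten million windows. A marginal peak might rest on ten reads or so, and an input of similar depth barely measures local bias. Your 1% false discovery rate depends on the background model being right, so the real error rate could be considerably higher.

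And where would the errors land? Your promoter windows cover roughly 1% of the genome, yet should hold many of the strongest real ETS1 sites. Scattered false peaks will fall almost entirely into the distal class, because it's simply everything else. Suppose half your peaks are distal. A true 1% error rate becomes 2%, which is harmless, but 10% becomes 20%. Checking known targets won't tell us which we have, and a random draw gives the weakest peak the same chance as the strongest. Later replication would expose the duds only after you'd invested in them.

Is there an independent way to sort them? Since ETS1 binds wrapped DNA poorly, real sites should mostly lie in open chromatin. RUNX1 might help it bind, but I'd expect those shared sites to be accessible too. That partnership does argue against requiring a strong ETS motif, since you'd lose real composite sites. Accessibility covers only a percent or two of the genome, so it should remove most scattered noise while keeping most real binding. Open regions can give nonspecific ChIP signal too, though, so overlap isn't proof.

I wouldn't put every peak on the list, then. Run the ChIPs as planned, but draw only from distal peaks that overlap DNase or ATAC accessibility in unstimulated Jurkat cells. Before committing, test a dozen randomly chosen survivors by qPCR in a fresh ChIP, against open regions without peaks.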